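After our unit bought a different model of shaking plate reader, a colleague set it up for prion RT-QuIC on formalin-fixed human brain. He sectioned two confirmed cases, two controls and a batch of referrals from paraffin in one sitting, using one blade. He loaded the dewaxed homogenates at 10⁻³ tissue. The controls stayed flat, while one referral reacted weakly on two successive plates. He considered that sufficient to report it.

Repeatability does not settle this, because blade carry-over can persist where random firing may not. Have him recut that referral, using unused blades separately for removing the surface and collecting tissue, and make this standard for every block. Two quiet controls also prove little. On any reader, the chief concern with dewaxed brain at 10⁻² to 10⁻³ is false signal rather than inhibition, although some laboratories see none. With carry-over excluded, he should select one calling dilution that best distinguishes known cases from dozens of matched controls, beginning with 10⁻⁴ tissue, a thousandfold dilution of 10% homogenate.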